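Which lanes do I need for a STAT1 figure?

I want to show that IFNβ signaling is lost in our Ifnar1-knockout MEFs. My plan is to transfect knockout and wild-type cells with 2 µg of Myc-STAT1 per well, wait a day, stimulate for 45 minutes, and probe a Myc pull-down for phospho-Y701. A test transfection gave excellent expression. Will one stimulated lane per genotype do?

Accepted answer: No, because you could get a band in both. Abundant transfected STAT1 can pick up Y701 phosphorylation even in cells lacking IFNAR1. Your knockout would then look competent, and the wild-type response would look small. A Myc pull-down simply brings that phosphorylated protein along.

The biggest improvement is to leave out the plasmid. MEFs have their own STAT1, and blotting it in untransfected cells gives you the best chance of seeing a band only in stimulated wild type.

If the figure has to use Myc-STAT1, work through the following.

First, bring expression toward the endogenous level. Make a dilution series down from your 2 µg, or move to a weak stable or inducible construct. Pick a level that leaves knockouts nearly blank and wild type clearly responsive.

Second, lay out twelve samples. Each genotype needs untransfected, empty-vector and Myc-STAT1 cells, all with and without IFNβ.

Third, probe the inputs, scoring tagged and endogenous STAT1 individually. Myc adds little mass, so you may need a longer gel run or a larger tag. Endogenous STAT1 in transfected wild-type wells can also be phosphorylated, so it cannot replace the untransfected samples.

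Fourth, normalize phospho-Y701 to total STAT1 lane by lane, and divide each stimulated value by its unstimulated partner. You want a result far above one for wild type and close to one for the knockout.

Finally, identify whatever background remains. A band that empty vector produces only in wild type points to secreted interferon. One that grows with the STAT1 dose and stays in the knockout points to overexpression. You can have both.

This problem is not universal. Tagged STAT1 can depend properly on interferon in human U3A and Huh-7 replicon cells, and the discrepancy is unexplained. The evidence for the background is sparse and mostly qualitative, with no identified kinase or threshold. Lowering expression is also unproven, so pilot it before making the figure.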